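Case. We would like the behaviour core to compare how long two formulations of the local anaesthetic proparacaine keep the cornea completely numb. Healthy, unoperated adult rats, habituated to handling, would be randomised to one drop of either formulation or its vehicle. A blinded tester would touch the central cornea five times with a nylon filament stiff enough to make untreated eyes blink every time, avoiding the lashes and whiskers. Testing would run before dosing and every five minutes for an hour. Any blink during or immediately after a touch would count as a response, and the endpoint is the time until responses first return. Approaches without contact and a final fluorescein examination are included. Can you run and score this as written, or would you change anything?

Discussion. Let's see whether a blink could mislead us here. Could a rat with a numb cornea blink anyway? It might see the filament coming, or feel it brush a lid hair. But you avoid lashes and whiskers, the animals are habituated, and the approaches without contact would reveal visually driven blinks. A spontaneous blink could coincide with a touch, which matters when a single response ends the clock. From general knowledge, though, rats blink spontaneously only a few times a minute, and your scoring window is brief. An occasional coincidence should affect both randomised groups, and the no-contact approaches give us a sense of that background.

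Could the opposite happen, with sensation back but no blink? A marginal stimulus would allow that, but this filament makes untreated eyes blink every time. These are healthy, unoperated animals, so there is no reason to suspect damaged sensory nerves or weak lids. Repeated touching might dull the reflex or scuff the epithelium, yet the vehicle animals would show the fading and fluorescein would show the injury.

Then does the endpoint match the question? A stiff filament will miss lingering partial anaesthesia, and that would bother me if you wanted time to normal sensitivity. You want the duration of complete numbness, which ends when a strong stimulus first gets through. Measuring graded thresholds would add touches to answer something you haven't asked.

That leaves timing. Five-minute sampling won't resolve very small differences, but a drop of proparacaine generally gives complete block on a scale of minutes to tens of minutes, so the spacing and the hour both look sensible. An animal still unresponsive at the end would simply have a duration longer than sixty minutes, which is informative in itself.

So none of my objections holds up against what you've already specified, and I'm confident this measures what you want to compare. We can run and score it as written.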